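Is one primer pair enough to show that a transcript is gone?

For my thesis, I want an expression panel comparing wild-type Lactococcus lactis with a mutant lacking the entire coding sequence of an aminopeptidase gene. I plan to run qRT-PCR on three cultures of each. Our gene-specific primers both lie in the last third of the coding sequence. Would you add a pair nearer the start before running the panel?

Best answer: One pair will do. A second position earns its place when a gene is still transcribed and an antisense RNA binds near its start. With stem-ended antisense in Staphylococcus epidermidis, for instance, the bound region can go almost silent in qRT-PCR while downstream regions look unaffected. Reports from different labs disagree, so people using such constructs should check both sites.

Your mutant has lost the whole coding sequence. It cannot make either end of that coding RNA, so any specific amplicon inside the gene answers your question.

Use DNase-treated RNA, with no-template wells and controls without reverse transcriptase. Check that wild type gives one product of the expected size and that a reference transcript amplifies normally from both strains. If the mutant gives no specific product, write "not detected" instead of assigning an arbitrary Ct and calculating a fold change. If it gives a signal, look for primer dimers, contamination or a mixed culture.

Run the panel with the primers already in your freezer.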